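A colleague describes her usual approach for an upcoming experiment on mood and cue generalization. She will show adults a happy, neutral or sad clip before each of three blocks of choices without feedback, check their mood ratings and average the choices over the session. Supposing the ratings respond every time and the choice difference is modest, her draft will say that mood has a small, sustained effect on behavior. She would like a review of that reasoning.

Neither "small" nor "sustained" follows. In this kind of experiment, ratings keep responding to the clips while the effect on adults' choices fades, and averaging three blocks removes around a third to a half of the initial effect. She should fit a mixed-effects logistic regression of choices on group, block and their interaction, coding happy, neutral and sad as 1, 0 and −1 and blocks as 0, 1 and 2. Her draft should give the group coefficient as the first-block effect and base its statement about persistence on the interaction.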